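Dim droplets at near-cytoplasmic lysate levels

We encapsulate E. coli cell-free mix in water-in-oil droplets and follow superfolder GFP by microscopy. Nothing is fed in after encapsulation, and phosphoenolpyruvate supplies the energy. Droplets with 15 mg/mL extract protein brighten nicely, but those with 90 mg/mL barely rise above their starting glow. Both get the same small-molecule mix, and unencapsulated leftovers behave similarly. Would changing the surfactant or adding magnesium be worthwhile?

Best answer: Since the leftovers also fail, look at the mix first. Each droplet is a tiny batch reaction, and the more extract it holds, the higher its best NTP concentration becomes. Ordinary levels can leave dense lysate much less productive than dilute lysate, and magnesium by itself rarely fixes this.

In tubes, set up both lysate levels with single, double and triple NTPs, where single means ATP and GTP at 1 mM each and CTP and UTP at 0.67 mM each. Go as far as sixfold if output keeps improving. Do this with phosphoenolpyruvate, since the optimum depends on the energy source. Don't be put off if the dilute tubes get worse, because extra NTPs inhibit them.

Next, rebalance magnesium around the winner, allowing for lysate carryover and roughly 3.3 mM more chelating nucleotide per increment.

That starting glow is probably autofluorescence, so compare unboiled samples with purified GFP on one SDS-PAGE gel. Much of the missing output should return. The exact dose is not established for droplets, so verify it after encapsulation on separate days.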